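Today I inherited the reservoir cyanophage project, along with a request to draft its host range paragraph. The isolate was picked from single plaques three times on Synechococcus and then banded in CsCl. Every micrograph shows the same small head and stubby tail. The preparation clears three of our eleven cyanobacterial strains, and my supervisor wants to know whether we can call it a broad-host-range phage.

Do I know that this is one phage? Two lookalikes could share a band and travel together through every pick, each contributing hosts. I can't say how likely that is, so I'll write "the stock cleared three strains and may contain several phages."

I'll deeply sequence nuclease-treated particles from that tube, assemble all clean reads de novo and examine every viral contig. One genome explaining essentially all viral reads would justify "one phage." If several appear, I'll screen fresh plaques with primers for each, regrow and resequence single-marker picks, and report co-occurrence if none separate.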